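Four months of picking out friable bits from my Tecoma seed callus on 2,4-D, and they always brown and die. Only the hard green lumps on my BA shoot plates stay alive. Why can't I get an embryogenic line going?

Most likely the friable callus was never embryogenic, and you've been selecting tissue that is already declining. Mature seed often gives soft, watery callus on 2,4-D, and prolonged exposure plus repeated picking into small pieces encourages browning. Embryogenic tissue is usually dense, cream or yellow, and finely nodular. After four months I'd stop this approach and work with the green lumps, which may give shoots or even embryos, although some will just be compact callus.

If you do need an embryogenic line, try the lumps first. In the related Catalpa bungei, green, compact callus can turn embryogenic after further transfers on cytokinin-rich media. Tecoma may differ, so test a few plates. Use DKW with 2 mg/L BA, 1 mg/L zeatin and 0.1 mg/L NAA in the light, then move any yellow-green callus to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Allow about three weeks on each, and expect only a minority to respond.

Changing the explant is your other good option. Take immature embryos from green pods at several stages and try 0.25, 1 and 2 mg/L 2,4-D in the dark. After two to four weeks, move half to hormone-free medium, since embryos often develop only once the auxin is withdrawn. Use several parent plants, as genotype can matter more than the recipe. Without pods, try young seedling cotyledons and hypocotyls, including some on MS with 1.5 mg/L BA and 0.2 mg/L NAA.

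If your goal is plants or transformation, you may not need embryos at all. Cut the lumps into pieces of 5 to 10 mm and divide them among your current BA medium, 0.2 mg/L BA, and about 0.1 mg/L thidiazuron. Keep them in the light, transfer every three weeks, and look for buds with leaf primordia over six to eight weeks. Elongate any on low BA, then try rooting on half-strength MS with 0.5 to 1 mg/L IBA. Note whether the lumps include a seedling node, because shoots from existing buds are fine for propagation but less useful for transformation.

Handling could also be contributing. If pieces brown within days of picking or stain the agar, transfer larger clumps every two weeks and add 0.5 to 1 g/L PVP.

Before discarding the old callus, put the palest remaining clumps on hormone-free medium for six weeks. Smooth globules that go on to form both a root and cotyledons would justify keeping it. If you get only roots or more browning, let it go.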